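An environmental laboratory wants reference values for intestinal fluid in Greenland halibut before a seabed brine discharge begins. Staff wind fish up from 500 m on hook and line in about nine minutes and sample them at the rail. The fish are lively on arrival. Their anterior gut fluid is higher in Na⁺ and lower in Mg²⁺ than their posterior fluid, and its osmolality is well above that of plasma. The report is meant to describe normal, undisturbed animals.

The anterior fluid is more concentrated than plasma, although resting osmolalities should nearly match.

**What probably caused this?** Rapid hauling pushed seawater into the intestine, adding NaCl, diluting Mg²⁺ and imitating an absorption gradient.

**Would faster sampling help?** No, because the disturbance precedes landing, even in flatfish, which lack swim bladders as adults.

**Where should the reference values come from?** Use fish recovered in aerated seawater at habitat temperature, unfed and undisturbed for at least the last four days. The recovery time needed is uncertain, so stagger sampling across weeks until readings stabilise. Label the rail samples as a post-capture comparison.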